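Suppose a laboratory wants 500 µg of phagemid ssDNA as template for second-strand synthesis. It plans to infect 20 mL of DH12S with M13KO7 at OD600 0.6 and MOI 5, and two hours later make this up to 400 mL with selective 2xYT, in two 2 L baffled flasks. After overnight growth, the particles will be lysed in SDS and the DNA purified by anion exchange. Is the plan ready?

Template purity is the familiar hazard in second-strand synthesis, but anion exchange is the appropriate purification.

The weak point is the expansion placed after the step that starts production. Multiplying cells multiplies output only if daughters work as hard as their parents, and activity may instead decay from one generation to the next. That explanation is tentative, but here just a twentieth of the final volume is infected, and the flasks could yield little or no template despite normal growth.

In this system, yield can be governed by the number of cells infected at the start, and no safe degree of dilution is known. Grow both 200 mL cultures to OD600 0.6, since infection at 0.05–0.1 can give several-fold less, and only then add about 3 × 10¹¹ pfu to each. Excess helper adds nothing. Add kanamycin to 75 µg/mL after two hours and shake overnight. Because findings differ between laboratories, test a small diluted culture in parallel, and compare digested particles from 1 mL of each on a gel before purifying.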